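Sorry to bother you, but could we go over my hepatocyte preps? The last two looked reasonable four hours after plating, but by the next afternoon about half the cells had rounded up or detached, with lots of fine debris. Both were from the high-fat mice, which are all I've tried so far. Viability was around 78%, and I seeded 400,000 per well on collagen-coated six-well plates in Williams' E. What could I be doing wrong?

My best bet is that the cells are being injured during isolation, attaching anyway and dying overnight. Fatty hepatocytes are fragile, and 78% viability often means many of the remainder are damaged too. Your density, collagen coating and base medium are all reasonable.

I'd first make the isolation gentler. Check that the buffer is 37°C at the cannula, and stop the collagenase as soon as the liver softens and holds an indentation. Release the cells by gentle shaking, use wide-bore pipettes, wash at 50 g for two to three minutes in the cold, and plate promptly.

Next, reduce the dead cells you carry over. A Percoll cleanup helps, but fatty hepatocytes can float in the usual 40 to 45%, so try about 25% and check the upper layer for live cells before discarding it. Aim for at least 85% viability, bearing in mind that cleanup favors the less fatty cells. Change the medium about three hours after plating, pipetting down the wall, one well at a time.

Another candidate is the culture conditions. If you aren't already, plate with 5 to 10% FBS, glutamine, 100 nM dexamethasone and 10 to 100 nM insulin, then switch to supplemented serum-free medium. Use only about 1.5 mL per well, since hepatocytes need plenty of oxygen, and rock the plate in a cross, as swirling crowds the center.

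The quickest way to separate these is to run a chow-fed mouse alongside your next high-fat one, plating each with and without Percoll and photographing at four and 24 hours. If only the fatty cells fail, concentrate on digestion and handling. If Percoll rescues them, carryover of damaged cells is likely. If everything fails, try fresh medium and commercially coated plates, then another collagenase lot.

Look at that debris under high power too, since swimming particles or cloudy medium would mean contamination. If only the fatty preps are contaminated, gut bacteria may already be in the liver. This is mainly a concern with choline-deficient high-fat diets, and less certain with others. In that case, try penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer from digestion onward, keep antibiotics in the medium and treat controls identically.

Should the fatty cells still fade, run short assays on the day of isolation.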